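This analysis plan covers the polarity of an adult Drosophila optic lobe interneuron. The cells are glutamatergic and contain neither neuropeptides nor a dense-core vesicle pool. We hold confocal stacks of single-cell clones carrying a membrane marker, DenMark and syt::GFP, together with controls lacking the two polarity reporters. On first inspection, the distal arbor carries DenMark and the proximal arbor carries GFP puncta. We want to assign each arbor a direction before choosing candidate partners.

Assign polarity directly from DenMark and syt::GFP, using the existing stacks. A syt::GFP-poor arbor can mislead in peptidergic neurons, where the reporter may mostly follow dense-core vesicles and leave clear-vesicle synapses undetected. These cells have no such pool, so their bright terminals are a reasonable internal positive control, and the standard analysis is appropriate.

1. Trace each clone in the membrane channel. Exclude regions where another labeled cell overlaps it, because an axon crossing a dendrite can resemble one mixed branch.

2. Outline the distal arbor, proximal arbor and connecting neurite before viewing the polarity channels, so that marker brightness does not influence the boundaries.

3. Set a background threshold for each channel from the controls, using matching acquisition settings. Apply the same thresholds to both arbors.

4. Measure background-subtracted DenMark intensity and count discrete syt::GFP puncta within each outline. Divide counts by traced branch length so that arbors of different sizes can be compared.

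5. Treat weak, continuous signal along the primary neurite as probable transport, and leave it out of the output score.

6. Classify an arbor with DenMark and no puncta as input, and one with puncta and little DenMark as output. Record an arbor as mixed if both signals clearly lie within the same traced branches. Leave regions with neither signal unassigned.

7. Summarize the assignments by animal, and report any disagreement between clones. Describe the results as marker-based polarity, since fluorescence does not identify individual synaptic partners.

If the initial pattern holds, we will seek upstream candidates at the distal arbor and downstream candidates at the proximal arbor. This assignment needs no additional vesicle reporter or electron microscopy.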